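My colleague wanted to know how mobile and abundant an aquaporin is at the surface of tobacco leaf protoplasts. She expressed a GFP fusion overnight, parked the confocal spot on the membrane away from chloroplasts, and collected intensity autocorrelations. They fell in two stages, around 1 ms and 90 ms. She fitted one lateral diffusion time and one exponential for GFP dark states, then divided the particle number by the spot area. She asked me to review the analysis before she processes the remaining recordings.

The density may be too high. A confocal spot reaches about 2 µm along the optical axis, far beyond a 10 nm membrane, and includes cytoplasm where aquaporin can travel on internal membranes. That motion can produce a millisecond decay. Her exponential would absorb it, exaggerating the dark fraction and crediting the surface with intracellular protein.

The deciding experiment is to record a few protoplasts again with the pinhole twice as wide. Crossing a larger volume takes longer, whereas switching between bright and dark states hardly depends on volume. An unchanged fast time would support her reading. A longer one calls for this model:

G(τ) = (1/N)·P(τ)·[(1 − f)·M(τ) + f·C(τ)] + G∞

Here M = 1/(1 + τ/τslow) describes the surface, C = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))] describes the interior, and P = 1 − T + T·exp(−τ/τT) describes a dark fraction T. N is the apparent particle number, f the fast share of the amplitude and G∞ the baseline.

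She should calibrate the lateral radius w₀ and axial-to-lateral ratio s, hold them fixed, and initialize τT at 5–10 µs, keeping it far below τfast. Each diffusion time gives D = w₀²/(4τD).

I would also compare weighted residuals against the exponential alternative, since adjusted R² may not separate them. Moving the focus into the cytoplasm should increase f without altering either D. Surface-only labeling with an impermeant dye, if feasible, should shrink f. Finally, a GFP blot of soluble and membrane fractions would point to internal membranes if it shows only full-length, membrane-bound fusion.

Support for this interpretation comes from adrenergic receptors in cultured cells, so a plant channel needs its own checks. If they pass, she should call the component fast intracellular diffusion, leave its carrier open, and scale N by roughly 1 − f, stating that this assumes equal brightness.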